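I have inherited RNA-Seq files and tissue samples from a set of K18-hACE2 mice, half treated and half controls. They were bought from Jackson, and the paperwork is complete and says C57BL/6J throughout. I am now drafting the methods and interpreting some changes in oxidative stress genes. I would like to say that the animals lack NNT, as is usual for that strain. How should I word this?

Hold that sentence until you have genotyped every mouse. K18-hACE2 originated on C57BL/6J × SJL/J, and the second strain has working Nnt. Even with perfect supplier records, your statement could be wrong for the whole cohort.

Since you have tissue, run a PCR that distinguishes the intact and deleted alleles on each animal. This also gives zygosity.

If any tissue is missing, use the raw reads. Take exons 2 and 9 from a full-length transcript, verify that your exon 9 is inside the deletion, and count pairs with exact 31-base matches using BBDuk. Good support for both means an intact copy is present. Abundant exon 2 alone indicates homozygous deletion, provided that exon 2 count × the exon 9 to exon 2 ratio in similar carrier libraries ÷ 2 is well above five. Otherwise, write "unknown." Total Nnt counts cannot decide this, because the deleted allele still makes RNA.

Then report genotypes separately from the supplier, and call only homozygous deletion animals deficient. Adjust for genotype if it varies independently of treatment, and disclose confounding if the two coincide.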